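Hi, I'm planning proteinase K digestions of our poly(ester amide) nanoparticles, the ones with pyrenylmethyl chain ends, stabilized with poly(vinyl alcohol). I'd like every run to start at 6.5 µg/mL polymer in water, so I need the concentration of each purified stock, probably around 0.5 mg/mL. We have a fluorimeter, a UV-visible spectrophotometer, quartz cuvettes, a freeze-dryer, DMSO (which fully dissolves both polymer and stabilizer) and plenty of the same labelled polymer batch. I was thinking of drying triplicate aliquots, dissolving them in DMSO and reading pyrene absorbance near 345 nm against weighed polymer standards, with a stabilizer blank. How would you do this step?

At 0.5 mg/mL, a 200 µL aliquot contains about 100 µg of polymer. That is too little to weigh well, and the residue would include an unknown amount of poly(vinyl alcohol), so it makes sense to measure something only the polymer carries.

There should be enough pyrene for that. Taking an illustrative chain mass of 10,000 g/mol with one label per chain, dissolving the aliquot in 1 mL gives about 10 µM pyrene. With an extinction coefficient near 40,000 per molar per centimetre, you would read around 0.4 in a standard cuvette. Chains five times longer would still give about 0.08, comfortably above instrument noise. The fluorimeter offers sensitivity you don't need, along with more dependence on oxygen and inner-filter effects. Your 6.5 µg/mL working suspension would absorb only weakly, so the stock is the right place to measure, followed by the roughly 77-fold dilution.

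The background should be small beside that signal. DMSO is transparent at 345 nm, and poly(vinyl alcohol) absorbs very little there, even if its mass equals the polymer's, with your blank covering what remains. Intact particles would scatter light and crowd the pyrenes together, distorting the spectrum, but dissolving everything removes both problems. Drying first also means that samples and standards share the same solvent, and pyrene attached to a polymer will not sublime in the freeze-dryer.

Incomplete labelling would matter if you relied on a tabulated extinction coefficient. Because your standards come from the same batch, the label content per milligram cancels. Purification could in principle remove some short, label-rich chains, but a water-insoluble polymer should precipitate largely together, and nothing you describe suggests appreciable fractionation. Any modest bias would also be shared by stocks prepared alike, preserving the equal starting concentrations you want. With plenty of material, you can weigh 10 mg or more for the standard stock and keep that error around one percent.

I would do it just as you propose, and use the mean of each triplicate to calculate the dilution to 6.5 µg/mL.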